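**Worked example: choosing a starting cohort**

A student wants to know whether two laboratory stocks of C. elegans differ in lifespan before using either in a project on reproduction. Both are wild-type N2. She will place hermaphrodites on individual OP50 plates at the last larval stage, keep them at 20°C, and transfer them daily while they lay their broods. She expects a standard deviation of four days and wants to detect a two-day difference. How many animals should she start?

The allowance for losses depends on the animals' reproductive state. With spermless females such as fog-2 mutants, only 40–45% may die of old age. Over half of virgins can rupture at the vulva, and even a day with males replaces that loss with internal hatching in about half.

This student's worms are self-fertile hermaphrodites, isolated before adulthood. They make their own sperm and never mate, so neither circumstance applies. The ordinary allowance of about 10% is appropriate, covering occasional internal hatching and the odd animal that dries on the wall.

For 80% power at two-sided 5% significance, she needs about 16 × (standard deviation / difference)² age-related deaths per stock. That is 16 × (4 / 2)², or 64. Dividing by a retention of 0.90 and rounding up gives 72 animals from each stock.

She should record the date and reason for each exclusion and compare the survival curves as usual. Exclusion rates are not consistent across laboratories, so she should also check the allowance against her own group's recent N2 records.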